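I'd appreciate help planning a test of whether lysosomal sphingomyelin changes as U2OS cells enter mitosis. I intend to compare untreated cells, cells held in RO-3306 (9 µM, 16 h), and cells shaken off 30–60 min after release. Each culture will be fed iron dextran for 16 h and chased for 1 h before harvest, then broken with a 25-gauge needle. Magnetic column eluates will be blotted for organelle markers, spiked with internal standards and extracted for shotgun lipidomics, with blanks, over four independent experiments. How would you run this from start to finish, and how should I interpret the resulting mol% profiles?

Your design should reveal whether sphingomyelin's share of lysosomal lipid changes at mitotic entry. Make shake-off versus RO-3306 arrest the main comparison, with untreated cells as the asynchronous reference.

Seed subconfluent cultures, allowing several times more dishes for shake-off, since only a fraction of cells will detach. Add iron dextran and RO-3306 so that their incubations overlap, and keep the drug in the arrested group's chase medium. For the mitotic group, wash it out thoroughly with warm medium during the chase, so that a fixed release, say 40 minutes, ends as the hour does. Save some cells to score DNA morphology and phospho-histone H3.

Work cold from harvest onwards. Use matched cell numbers, check needle breakage under the microscope, and clear nuclei and debris. Load the columns, wash, elute away from the magnet and pellet. Blot inputs and eluates for LAMP1, cathepsin D and markers of mitochondria, ER, Golgi and plasma membrane. Add standards before extraction, and run eluates, whole cells and blanks in random order. Compare conditions paired within each of your four experiments, reporting differences with confidence intervals.

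Endocytosis slows sharply in mitosis, which might seem to threaten equal labelling. However, all the iron is taken up before release, and the cells spend only tens of minutes in mitosis, so both synchronised groups load their late endosomes and lysosomes alike.

With comparable marker enrichment, a shift in shake-off cells relative to both other groups indicates a change accompanying mitotic entry. A shift shared with arrested cells points to G2 or the drug treatment. Whole-cell profiles show whether it is local or cell-wide. Because mol% measures shares, read sphingomyelin alongside the other classes. A fall with a rise in matching ceramide species would suggest hydrolysis, while a fall shared proportionally by most classes suggests that another lipid has increased.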